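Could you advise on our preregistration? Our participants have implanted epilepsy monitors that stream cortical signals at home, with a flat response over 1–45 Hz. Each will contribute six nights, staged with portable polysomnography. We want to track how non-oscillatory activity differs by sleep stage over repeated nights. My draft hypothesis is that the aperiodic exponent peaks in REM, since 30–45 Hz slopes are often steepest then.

I would change that hypothesis before you register it. Spectra recorded inside the skull usually bend within your range, and once the bend is modelled, N2, N3 and REM have almost the same exponent. Neither REM's steep narrowband slope nor N3's steep broadband slope predicts it.

1. Register knee frequency, the position of the bend, as the primary endpoint. Predict that it is lowest in N3, and leave REM versus N2 exploratory.
2. Compute Welch spectra with 15-second windows for every night and stage.
3. Fit log10 P(f) = b − log10(k + f^χ), allowing up to eight peaks 1–12 Hz wide. Calculate the knee as k^(1/χ) and mark any beyond the fitted band.
4. Summarize nights within each participant before testing stage contrasts.
5. Register χ as a secondary equivalence test with a stated margin. Also report the exponent obtained with k = 0, which should rise as the knee drops.

These expectations rest on limited evidence from brief recordings, so use your repeated nights to see whether they hold consistently.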